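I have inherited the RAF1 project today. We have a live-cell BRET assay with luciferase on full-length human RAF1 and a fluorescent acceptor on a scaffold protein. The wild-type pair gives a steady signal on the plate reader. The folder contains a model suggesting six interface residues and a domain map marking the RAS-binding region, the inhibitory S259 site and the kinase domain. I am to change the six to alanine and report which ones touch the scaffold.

What would a low signal tell me? I might have removed a contact. But these cells contain active kinases, and a substitution could also raise S259 phosphorylation and hold RAF1 in a state that binds poorly. Donor brightness could look normal either way, so six single mutants cannot settle it.

Before ordering primers, I will check for other inhibitory sites and confirm the numbering in our isoform. Then comes the part that matters most, which is making every candidate with and without S259A. Including wild type and S259A alone, that is 2 × 6 + 2 = 14 constructs. Combined substitutions can wait, since they would need pairing too.

I will run all fourteen together at matched acceptor-to-donor levels. The reader cannot see phosphorylation, so I will precipitate RAF1 from parallel wells and divide its phospho-S259 signal by total precipitated RAF1. S259A is my negative control for the antibody. If several sites look plausible, I will start with those whose phosphorylation climbs as BRET falls.

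Background-corrected BRET is already expressed relative to donor. I will compare singles with wild type and doubles with S259A, because lifting inhibition could increase binding by itself.

If phosphorylation rises and the double recovers, the residue probably acts through regulation. Partial recovery allows both a regulatory and a contact role. Loss on both backgrounds fits a contact, although I must still exclude misfolding and altered tag geometry. One dispensable residue would not clear its whole motif.

I also want a second partner, such as MEK1, to test selectivity. I will measure ERK phosphorylation separately, since restored binding need not restore signalling, and kinase activity cannot stand in for binding.

The evidence for this effect is largely qualitative and comes from a different, overexpressed protein. The paired panel will tell me whether it happens here.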